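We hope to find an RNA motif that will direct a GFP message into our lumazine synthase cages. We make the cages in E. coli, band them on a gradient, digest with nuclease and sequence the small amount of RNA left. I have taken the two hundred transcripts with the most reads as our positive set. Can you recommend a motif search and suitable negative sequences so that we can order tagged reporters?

Rebuild your positive set first. Cellular RNA can share the cages' position and resist nuclease, so your search could find motifs unrelated to loading.

Put equally many cage-free and cage-producing cells through identical purification and sequencing, ideally in triplicate, sampling the same gradient depth. Define positives as adequately covered transcripts with at least eight times the control's counts per million and adjusted p below 0.01. Then run STREME against unenriched transcripts of similar length and cellular abundance. If few transcripts qualify, postpone the order, because these data may not support a motif.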